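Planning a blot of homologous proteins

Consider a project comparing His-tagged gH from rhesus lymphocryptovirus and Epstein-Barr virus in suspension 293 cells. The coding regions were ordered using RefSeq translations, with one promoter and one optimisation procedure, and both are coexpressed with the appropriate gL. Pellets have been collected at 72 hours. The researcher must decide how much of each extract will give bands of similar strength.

Most people would load equal amounts, reasoning that close relatives in matched constructs behave alike. Here the rhesus band will probably be far fainter. Its reference contains a likely assembly error around residue 614, which eliminates a cysteine and badly depresses expression without interrupting the reading frame. Percentage identity hides such defects: five altered residues among 700 leave over 99% unchanged.

Sequence validation therefore comes before loading. Establish which submission each record copies, then obtain a separate determination, preferably of the same strain. Align both translations with several homologues and inspect each difference, especially lost cysteines, new prolines and mismatches next to gaps. Check the underlying DNA, and adopt the version that independent reads and conservation support. For rhesus gH, this means rebuilding from the resequenced genome.

Next, express the original, rebuilt and EBV constructs with gL. Load serial dilutions from equal total protein, and normalise unsaturated bands to a total protein stain. This measurement is necessary because the evidence covers one gene, provides no loading factor and does not promise equal yields after correction.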